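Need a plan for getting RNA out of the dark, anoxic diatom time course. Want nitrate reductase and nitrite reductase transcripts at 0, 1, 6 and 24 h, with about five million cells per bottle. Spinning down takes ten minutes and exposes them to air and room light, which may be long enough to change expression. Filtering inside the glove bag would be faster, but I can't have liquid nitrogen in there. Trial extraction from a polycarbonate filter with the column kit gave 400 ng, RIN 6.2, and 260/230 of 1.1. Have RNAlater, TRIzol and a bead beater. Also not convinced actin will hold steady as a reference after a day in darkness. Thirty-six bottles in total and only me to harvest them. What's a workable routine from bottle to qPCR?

I'd filter inside the darkened glove bag and drop each filter straight into 1 mL of cold TRIzol in a screw-cap bead tube, which removes the need for liquid nitrogen. Use 25 mm polycarbonate filters and gentle vacuum, aiming for under two minutes. Shake hard, pass tubes out promptly and store at −80 °C. If the bag can't vent to a hood, use degassed RNAlater and remove it before extraction. Stagger bottle starts by five minutes, randomising treatments.

Beat twice for 30 seconds, cooling between, remove the filter and add 200 µL chloroform. Mix the aqueous phase with an equal volume of 70% ethanol, load the column and treat with DNase. The 260/230 is probably guanidine carryover, so add an extra wash and dry spin, then elute in 30 µL. Rehearse on spare bottles, including a 24 h one. Chloroplast rRNA depresses RIN, so 6.2 with sharp peaks is usable.

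Reverse transcribe 100 to 200 ng with random hexamers. Use 80 to 150 bp amplicons, 90 to 110% primer efficiency and no-RT controls.

Test actin alongside TBP, EF1α and a ribosomal protein gene, keeping the best two or three by geNorm. Since all could fall together in darkness, count cells and add a fixed amount of foreign RNA to each lysate, so expression per cell remains a fallback.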